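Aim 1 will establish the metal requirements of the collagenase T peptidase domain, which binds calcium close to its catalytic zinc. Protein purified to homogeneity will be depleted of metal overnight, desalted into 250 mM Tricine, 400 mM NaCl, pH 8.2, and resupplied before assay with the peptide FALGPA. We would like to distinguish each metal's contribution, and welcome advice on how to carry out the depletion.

A contaminating protease is the customary objection, but homogeneous protein largely answers it. My concern is that the step left open has to be undone later. Whenever a cofactor is extracted, the manner of extraction may decide whether the empty site can function again, and a spoiled site looks just like one offered the wrong cofactor.

Your wish to separate the metals will draw you toward 1,10-phenanthroline, which leaves calcium alone. Overnight at 10 mM, however, it can take away about half of this domain's activity, with no recovery from zinc, calcium or both. Distortion of the zinc ligands is one untested explanation. You could end up reporting that neither metal contributes.

Please specify EDTA, whose effect on this domain can be reversed, and separate the metals at the add-back stage. Use 10 mM overnight at 4 °C with a parallel mock. After desalting, give each sample 10 µM ZnCl₂, 10 mM CaCl₂, both or neither for 30 minutes. Since experience varies between laboratories, pilot both chelators first and judge recovery against mock enzyme given both metals. Define success as a rise of around fourfold with the two metals together, starting from a baseline that remains clearly active.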